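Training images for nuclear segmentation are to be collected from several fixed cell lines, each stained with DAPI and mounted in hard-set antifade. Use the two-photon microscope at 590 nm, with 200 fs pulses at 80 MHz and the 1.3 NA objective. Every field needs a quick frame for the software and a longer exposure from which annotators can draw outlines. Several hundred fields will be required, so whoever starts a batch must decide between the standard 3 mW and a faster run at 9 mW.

1. **Measure average power at the specimen.** The figures below hold from 2.5 to 10.5 mW with this preparation and these optics. A different stain, mountant or laser configuration needs its own measurement.

2. **Allow for ninefold faster fading at 9 mW.** Bleaching here rises more than proportionally with power but no faster than its square, so tripling gives about 3–9 times the rate. Do not use the factor of 27 from cubic bleaching in other dyes, which could commit you to unnecessarily long sessions or noisy images.

3. **Keep valuable slides at 3 mW until the check is done.** Extra power gives more signal, but its cost per photon is not settled. Calculation suggests 0.5–1.4 times the bleaching for an equal count, and this can be exceeded above about 7 mW, where signal grows less steeply, mainly through reversible saturation.

4. **Choose six unexposed fields on a spare slide, three for each power.** Previously scanned nuclei have already lost signal and would bias the comparison.

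5. **Set one detector gain that avoids clipping at 9 mW.** Changing gain makes counts incomparable, and clipped pixels hide fading.

6. **Take a brief first image of all six fields at 3 mW.** This records each nucleus's brightness on a common scale.

7. **Scan each field repeatedly at its assigned power until fading is measurable.** Two flat traces cannot tell the settings apart.

8. **Calculate both axes for every nucleus.** Subtract background from each frame. For the vertical axis, divide the current signal by the signal in the first frame at the assigned power. For the horizontal axis, sum the counts so far and divide by the brightness from step 6. This stops brightly stained nuclei from appearing more durable.

9. **Overlay the curves and examine the final images.** Comparing at equal counts matters most, because a plot against time penalises 9 mW without crediting its extra photons. Damaged outlines would also teach the software false shapes.

10. **Set the batch power.** Collect at 9 mW if its curve lies on or above the 3 mW curve and structure is intact. If it drops faster or damage appears, collect at 3 mW.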